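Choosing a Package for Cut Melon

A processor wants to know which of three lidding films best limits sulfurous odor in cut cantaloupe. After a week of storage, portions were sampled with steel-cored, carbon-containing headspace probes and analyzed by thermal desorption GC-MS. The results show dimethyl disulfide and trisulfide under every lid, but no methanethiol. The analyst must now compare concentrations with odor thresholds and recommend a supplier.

Such profiles reflect both fruit and sampler. Steel-cored probes, even with carbon, can miss methanethiol and may exaggerate polysulfides, possibly through oxidation, so the ranking could mislead.

Remeasure before choosing. Suspend a thin-film SPME device and one glass-jacketed PDMS stir bar above 3 g of sealed, unstirred melon for 150 minutes at 40 °C. Desorb them together and calibrate in melon. Because laboratories report mixed results, first spike methanethiol alone near 10 µg/kg, checking that it appears without raising the polysulfides.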